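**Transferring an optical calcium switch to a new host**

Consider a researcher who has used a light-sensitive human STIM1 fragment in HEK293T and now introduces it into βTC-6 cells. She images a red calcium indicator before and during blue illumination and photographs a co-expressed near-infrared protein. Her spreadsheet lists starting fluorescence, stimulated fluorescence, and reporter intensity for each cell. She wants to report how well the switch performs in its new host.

Each row arises from two separate supplies: transfection delivers a highly variable amount of actuator, while the cell furnishes the Orai channels. Their balance appears to matter. Virtually any expressing HEK293T cell responds, yet in a β-cell line the signal can diminish as actuator accumulates. Judging performance from the best-expressing cells may therefore understate it badly. The cause is unproven, and the pattern is not established for β-cells generally.

To find out whether it applies, retain every expressing cell and compute (F − F0)/F0, comparing fluorescence about 100 seconds into illumination with the unstimulated value. Draw a scatterplot against reporter intensity, study its shape, and test for correlation in either direction. Examine starting fluorescence in the same way, as a large denominator lowers the result.

A descending plot calls for less actuator or more channel. Encoding species-matched Orai1 on the same transcript largely uncouples response from expression, which is verified when bright cells regain their responses. Where the native channel is the object of study, reducing actuator expression is the appropriate remedy.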